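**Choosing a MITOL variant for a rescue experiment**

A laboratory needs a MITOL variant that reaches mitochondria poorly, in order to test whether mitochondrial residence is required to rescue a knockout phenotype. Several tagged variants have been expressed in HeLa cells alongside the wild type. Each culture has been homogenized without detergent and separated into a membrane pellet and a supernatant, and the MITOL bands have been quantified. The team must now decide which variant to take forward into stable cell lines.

Choosing the variant with the strongest supernatant band could invalidate the rescue experiment. Even wild-type tagged MITOL can detach substantially during fractionation while TOM20 remains pelleted. An apparently mistargeted variant may therefore be fully mitochondrial in life.

Before choosing, prepare each variant rapidly on ice in two lysis buffers, one containing vehicle and the other NMS-873, initially at 10 µM. This compound inhibits p97/VCP, which may continue extracting MITOL in homogenates. Keep it out of the cultures, where it would block real relocation.

After removing nuclei, collect pellets at 3,000 × g and then 100,000 × g. Blot equal cell equivalents of input, both pellets (P1 and P2) and final supernatant (S) for MITOL, TOM20, PMP70 and LDH. Calculate the released share as S/(P1 + P2 + S), checking the denominator against the input.

A share that falls with inhibitor points to loss in the tube. Because the inhibitor's own contribution remains unproven, an unchanged share calls for titration and a time course of the standing homogenate. Advance a variant only when imaging of intact cells also shows poor targeting.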